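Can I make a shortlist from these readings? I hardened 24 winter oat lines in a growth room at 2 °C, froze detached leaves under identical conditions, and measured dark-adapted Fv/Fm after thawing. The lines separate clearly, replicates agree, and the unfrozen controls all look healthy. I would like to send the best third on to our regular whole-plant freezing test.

A hasty verdict of "no field frost, so no good" would cost you a season and discard a reasonable shortlist. That objection belongs to hardier cereals such as winter wheat and triticale. Their freshly hardened leaves reflect survival poorly, so one samples after weeks of natural frost and checks that trapping, electron transport and reaction-center density all correlate negatively with dissipation.

You are growing oats. In less hardy cereals, including oats and barley, indoor hardening followed by Fv/Fm can be enough, so carry on with the ordinary analysis.

Calculate (Fm − Fo)/Fm for each thawed leaf, where Fo and Fm are minimum and maximum fluorescence. Average within replicates and then within lines, and sort from highest to lowest. Advance the top eight, along with any that cannot be distinguished from the eighth.

A leaf reading remains an indirect measure, and your whole-plant test is the right confirmation. Include a couple of low scorers in it to see how well the order holds in your material.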